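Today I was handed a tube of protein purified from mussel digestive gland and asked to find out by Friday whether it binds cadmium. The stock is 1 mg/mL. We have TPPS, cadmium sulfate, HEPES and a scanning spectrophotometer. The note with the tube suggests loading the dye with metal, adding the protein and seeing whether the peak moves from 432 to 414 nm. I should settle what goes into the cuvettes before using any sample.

I need SDS here. Otherwise the protein could take the cadmium, then bind the freed dye and red-shift it, leaving me no 414 nm peak. I'll form the complex from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, then add 0.1% SDS and 0.05 mg/mL protein. Against a blank, I want 414 nm up and 432 nm down. I'll also check that cadmium-free dye stays at 414 nm with protein and SDS present. I can't assume the fold survives, so either answer needs detergent-free confirmation.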